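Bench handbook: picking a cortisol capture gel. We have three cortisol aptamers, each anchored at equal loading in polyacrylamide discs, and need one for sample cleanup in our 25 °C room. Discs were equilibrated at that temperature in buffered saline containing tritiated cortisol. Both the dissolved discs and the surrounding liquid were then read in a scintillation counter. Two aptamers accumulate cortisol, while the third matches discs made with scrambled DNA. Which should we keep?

Rank the gels from these data, and drop the third aptamer.

A flat result deserves suspicion when a sensor reports a change in aptamer shape, as a gel-gated transistor does. Temperature can alter the unbound fold so that binding gives no signal, or a reversed one, and candidates must then be compared at several temperatures. Here, however, the counter detects the cortisol itself. A bound molecule counts the same whether or not the DNA refolded around it, so the ordinary binding analysis applies.

1. Convert counts to amounts of cortisol, correcting for background and quenching. Dissolved gel and saline may count with different efficiencies.
2. Confirm that uptake has stopped changing with incubation time, because the fit assumes equilibrium.
3. Take the free concentration c from the surrounding liquid. The discs remove some cortisol, so the concentration added would overstate it.
4. Subtract the amount in scrambled DNA discs at the same free concentration. This removes cortisol held in pore water or stuck nonspecifically and leaves the specifically bound amount B.
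5. Fit B = Bmax·c/(KD + c) for the two active aptamers, using replicate discs and concentrations on both sides of KD. The fit separates capacity, Bmax, from affinity in the gel.
6. Choose the gel that holds the most cortisol at the concentration expected in your samples, since capture is its job. Check that your elution step releases the cortisol.
7. Record the third aptamer as showing no useful binding under these conditions. Its failure to accumulate label is direct evidence that it captures too little.

Affinity can still vary with temperature, but the measurements were made at the temperature of use. A temperature series would add nothing to this decision.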